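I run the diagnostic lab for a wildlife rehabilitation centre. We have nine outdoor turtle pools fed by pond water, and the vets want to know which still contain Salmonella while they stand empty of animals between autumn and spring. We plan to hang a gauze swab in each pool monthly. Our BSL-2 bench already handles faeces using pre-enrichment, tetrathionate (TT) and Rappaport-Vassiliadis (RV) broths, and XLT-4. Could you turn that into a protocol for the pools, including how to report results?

Your faecal routine needs one important addition, which is an XLT-4 plate streaked from the pre-enrichment itself. Salmonella that has lingered in water can be culturable at that stage and still yield nothing from either TT or RV. With broths alone, you might tell the vets that a pool had cleared over winter when only your recovery had declined. A thriving control strain would not warn you, because it says little about weakened cells.

1. Place the gauze in 100 mL buffered peptone water with novobiocin at 40 mg/L. Incubate with shaking at 42°C for 20–24 hours.
2. The next day, make the direct streak on XLT-4 for every pool.
3. At the same sitting, pipette 1 mL of the culture into 10 mL TT and 0.1 mL into 10 mL RV. Allow 20–24 hours, at 37°C for TT and the customary 42°C for RV.
4. Optionally, spot 0.1 mL onto modified semisolid RV and leave it at 37°C for 20–24 hours, as it can also catch isolates the broths lose.
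5. Plate each broth, and any growth spreading through the semisolid medium, on separate XLT-4 plates. Grow these and the direct plate at 37°C, checking at 24 and 48 hours.
6. Pick and purify up to three suspect colonies, then confirm them by agglutination or PCR.
7. Report a pool as positive when any route gives a confirmed isolate. Issue "not detected" only after the direct plate and all the others have finished negative.

Settle on your routes before the first sampling, because adding one midway would distort the trend. Record which routes succeeded, and work out monthly what fraction of all positives both broths missed. Check whether pools that seem to clear by broth remain positive by another route.

The support for this is limited and comes from creeks, and stress is only a proposed explanation. Your pools and incubation temperatures may give a different benefit, which that monthly fraction will reveal.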